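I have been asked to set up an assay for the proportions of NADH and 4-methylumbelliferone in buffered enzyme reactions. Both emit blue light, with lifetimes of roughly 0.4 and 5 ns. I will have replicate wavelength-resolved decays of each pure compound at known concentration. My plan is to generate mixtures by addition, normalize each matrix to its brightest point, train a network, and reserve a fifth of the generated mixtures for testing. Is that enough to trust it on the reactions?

The reserved fifth bothers me. It would be built from the same references as the training set, so it cannot tell me how a real mixture differs from a sum.

That matters with similar spectra and distinct lifetimes. A network given whole-matrix normalization can look nearly flawless on sums while all but losing a minor component in real samples. The spectral intensity pattern is the probable culprit, although it is unsettled whether small spectral mismatches or noise and background in dim channels are responsible. Both the failure and its correction are known from aqueous, elastin-rich mixtures with flavins on one spectrometer. For my compounds this is a risk that I need to test.

First I'll correct the background, take 10 ns from each decay's peak, and bin to 100 ps and about 1 nm. Next I'll divide the references by concentration and add them in fraction steps of 0.1, using every replicate combination. The adding must precede any channel scaling, or I would lose their relative brightness.

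Then comes the important change. I'll remove the dim channels, choosing the cutoff from my own signal, and divide each remaining decay by its own maximum, for sums and real samples alike. I give up spectral shape and magnify noise where counts are low, but these decays are very different.

I'll train four versions, using each normalization with and without dim channels. To score them I'll pipette five known mixtures, including one with little NADH and one dominated by it, and then confirm the winner on a fresh one. Brightness-corrected lifetime phasors will give me an approximate check for a missed component. If every version fails, I'll examine buffer, background and interactions between the compounds before remeasuring the references.

So the plan needs changing. I'll use the trimmed, per-channel version unless whole-matrix normalization recovers my pipetted mixtures over the full working range.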